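When is a switch really off? Fly geneticists shield chosen neurons from a gene activator, Gal4, by supplying its repressor, Gal80. Yet one Gal80 line leaves Gal4 partly working in neurons needed for moulting, probably because there is too little repressor. Any suppressed activity can linger in this way, so that the supposedly untreated condition is already partly treated.

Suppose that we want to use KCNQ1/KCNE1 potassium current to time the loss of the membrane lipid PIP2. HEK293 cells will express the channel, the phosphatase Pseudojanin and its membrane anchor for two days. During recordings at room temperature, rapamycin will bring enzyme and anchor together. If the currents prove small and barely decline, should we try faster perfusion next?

This plan also counts on something staying idle until called. An abundant enzyme given days to work needs very little access to its substrate to have an effect. Withholding rapamycin, like supplying Gal80, is an incomplete restraint: Pseudojanin is always catalytically active and probably reaches the membrane from the cytosol. Much of the decline could be over before timing starts, and faster perfusion wouldn't recover it.

With its anchor, Pseudojanin can almost abolish this current without rapamycin. Laboratories differ on this, so test it next. Record 10–25 untreated cells each with active and phosphatase-dead enzyme, both with anchor, keeping cells with tiny currents. Compare current divided by capacitance, which corrects for cell size. If the active group has little left, consider a voltage-sensitive phosphatase for the timing experiment.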